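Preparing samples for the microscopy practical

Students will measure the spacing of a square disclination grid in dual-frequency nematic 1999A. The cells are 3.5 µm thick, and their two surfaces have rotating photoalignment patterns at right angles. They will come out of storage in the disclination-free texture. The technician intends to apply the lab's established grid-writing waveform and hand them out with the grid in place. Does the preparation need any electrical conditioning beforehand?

No conditioning sweep is needed. Sweeping down through the crossover is useful when an existing grid must be removed, because a fixed low-frequency reset can let parts of it come back after switch-off. Here the job is to write the grid and keep it, so use the normal procedure.

1. Bring each cell to the temperature specified for the writing waveform. The crossover shifts with temperature, and the settings need to match it.
2. Apply the established waveform directly. Writing the square grid does not require a preceding erasure sweep.
3. Keep to the usual amplitude and duration, since 1999A warms considerably while driven.
4. Turn off the field and let the texture settle. This is the condition in which the students will see it.
5. Examine the grid with the polarizers removed as well as crossed, because disclinations can be hard to see between crossed polarizers.
6. Mark a regular area, so that students can measure across several repeats.

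Once the grid is confirmed, label the cell and hand it out.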